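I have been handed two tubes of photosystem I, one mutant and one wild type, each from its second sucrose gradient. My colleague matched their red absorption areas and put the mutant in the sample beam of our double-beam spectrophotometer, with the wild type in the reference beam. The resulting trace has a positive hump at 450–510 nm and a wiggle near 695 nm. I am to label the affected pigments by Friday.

Optical subtraction still sees everything in the cuvettes. Two gradients can leave unequal amounts of loose carotenoid, so that hump might just be carryover in the mutant tube. Rescanning would not tell me.

I will save this trace, put both samples through one more mild sucrose gradient in the same spin, and collect the same oligomer. After matching red areas again, I will overlay the traces. If the hump goes and the wiggle stays, the hump was loose pigment. Only features with unchanged shape and size get labelled as possible changes to integral pigments.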